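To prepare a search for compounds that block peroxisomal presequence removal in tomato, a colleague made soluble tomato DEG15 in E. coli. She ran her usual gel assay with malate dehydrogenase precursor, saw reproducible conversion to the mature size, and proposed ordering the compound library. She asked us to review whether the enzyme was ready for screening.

Test thiolase and glyoxysomal citrate synthase precursors before ordering anything. Screen only if both are trimmed to sharp mature-sized bands that buffer and inactive enzyme do not produce. Her present substrate is matured in vitro by nonspecific proteolysis too, including DEG15's own, so she could end up selecting inhibitors of the wrong activity.

Calcium and calmodulin may not make the bacterial protein pass, in which case she needs another enzyme source. Evidence across species is thin, and plant-purified dimer would help her check that the assay itself works.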